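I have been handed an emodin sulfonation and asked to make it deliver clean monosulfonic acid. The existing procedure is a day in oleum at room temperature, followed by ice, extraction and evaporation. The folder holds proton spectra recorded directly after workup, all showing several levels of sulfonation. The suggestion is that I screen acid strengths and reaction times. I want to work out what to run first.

How old was each sample? They were all fresh, and sulfonation can run backwards once the sulfur trioxide is gone. A screen judged on such spectra would only compare passing compositions.

My instinct says the most crowded group will fall off and leave me with a disulfonic acid. But ranking positions only suggests the order of loss, without telling me where it ends. With emodin, all the extra groups go in roughly three hours, leaving one monosulfonic acid.

So I will keep the oleum step and add a room-temperature stir of the whole crude in acetonitrile/hexane. I will skip base washes and prolonged drying, because residual acid and water may be needed, though their roles are untested.

I need spectra at zero, one and three hours, covering both layers and any solid. Comparing integrals per proton with an internal standard will show whether product accumulates or emodin returns. Once the polysulfonated peaks vanish, I can use silica with 10:1 ethyl acetate/ethanol, then settle the position by two-dimensional NMR.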